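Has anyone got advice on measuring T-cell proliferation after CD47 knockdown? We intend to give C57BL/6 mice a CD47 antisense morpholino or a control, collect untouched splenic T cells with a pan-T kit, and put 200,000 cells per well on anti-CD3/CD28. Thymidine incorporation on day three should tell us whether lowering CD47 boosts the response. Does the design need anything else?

Thymidine counts come from every cell making DNA in the well, and an untouched preparation holds whatever the depletion antibodies missed. With Miltenyi's Pan T Cell Isolation Kit II, that includes immature NK cells lacking the targeted markers. Uninfected germline Cd47−/− C57BL/6 mice yield more of them, and their stimulated cultures show more NK1.1+ division. Knockdown may not reproduce this, so check your own isolates.

Fc-block a sample from each mouse and stain for viability, CD3, CD4, CD8, NK1.1 and CD122, setting the NK gate on whole spleen. Don't substitute DX5, which misses these cells. Then plate 200,000 divided by the CD3+ fraction of live singlets.

Large or uneven carryover also warrants a further-purified arm at the same T-cell input, because bystanders may affect T cells. Try a CD4/CD8 sort, and believe the difference that survives it.

Above all, use a readout that identifies the dividing cells. Replace thymidine with a division dye, restain on day three, and report dilution in NK1.1-negative CD4+ and CD8+ cells.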